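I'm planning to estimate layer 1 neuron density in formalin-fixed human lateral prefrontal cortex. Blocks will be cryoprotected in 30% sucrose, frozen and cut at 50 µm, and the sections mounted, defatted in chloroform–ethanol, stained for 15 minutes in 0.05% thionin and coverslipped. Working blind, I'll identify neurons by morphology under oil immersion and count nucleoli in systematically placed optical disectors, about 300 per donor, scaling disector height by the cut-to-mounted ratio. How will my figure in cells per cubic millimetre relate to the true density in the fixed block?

Your figure should be close to the true density in the fixed block. Counting about 300 neurons gives a sampling error of roughly 6% per donor, or somewhat more if cells are unevenly distributed.

The thing to consider is section thickness, since 50 µm sections often collapse to around 15–25 µm after drying and dehydration. Uncorrected, that would inflate density two- to threefold, but your scaling restores the disector to its original height. For example, a 10 µm disector in a section measuring 20 µm represents 25 µm of cut tissue. Because the sections are attached to glass before dehydration, they shrink little in area.

Nor should this thickness hide cells. Thionin is a small dye that readily penetrates defatted sections of this depth, and an oil objective lets you focus through them and distinguish neurons from glia, particularly in sparsely populated layer 1. The nucleolus gives each neuron essentially one counting point, regardless of cell size. With the usual guard zones, you can report the estimate as neurons per cubic millimetre of fixed tissue.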